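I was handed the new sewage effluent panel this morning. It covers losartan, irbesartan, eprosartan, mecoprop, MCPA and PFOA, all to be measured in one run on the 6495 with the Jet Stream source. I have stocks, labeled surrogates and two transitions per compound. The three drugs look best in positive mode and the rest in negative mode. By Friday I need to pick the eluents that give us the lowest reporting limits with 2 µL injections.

Most people would reach for 0.1% formic acid, since the drugs need protonating. I could lose nine tenths of their attainable signal that way. On this source, 1 mM ammonium fluoride can lift most sartans by an order of magnitude, even in positive mode, so I will start there.

I must not judge it by mecoprop, MCPA or PFOA. Despite fluoride's reputation with negative ions, I expect those to shift by only about a third. The sartans should decide the additive, and polarity switching will accommodate the others.

Tomorrow I will inject an 8 ng/mL mix repeatedly under each condition, with a thorough flush in between. A stronger mix might saturate and disguise the improvement. I also need broad acquisition windows, because the pH change will move peaks.

For every analyte I will take the ratio of mean areas, fluoride over formic acid. Tenfold is not widely verified, so I will promise nothing until I have those ratios. Afterward I will dilute until the weaker transition gives a signal-to-noise ratio of 10, then check suppression in effluent extracts.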